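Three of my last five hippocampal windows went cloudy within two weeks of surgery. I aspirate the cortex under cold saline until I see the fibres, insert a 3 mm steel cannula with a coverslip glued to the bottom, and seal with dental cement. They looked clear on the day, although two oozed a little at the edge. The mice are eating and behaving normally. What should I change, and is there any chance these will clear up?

My best bet is blood under the glass followed by inflammation, particularly if the two that oozed are among the cloudy three. Thin blood or haze often clears by three to four weeks after surgery, so recheck weekly. Dense white tissue that persists at six weeks rarely does.

Look under the dissecting scope after cleaning the cannula with water, since dried residue can mimic clouding. Red or brown material suggests blood, while a pale layer above blurred vessels suggests scar filling a gap. Bubbles or fluid suggest a leak. Pus or swelling needs your vet, even if the mouse seems well. Try a two-photon stack before giving up, as hazy windows sometimes image acceptably.

Next time, don't implant until bleeding has completely stopped. Irrigate, apply saline-soaked gelatin sponge for a few minutes, remove it gently, and check that the field stays clear for another two or three minutes. Peel away the upper callosal fibres, leaving the alveus intact, and remove loose tissue from the edges.

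Seat the glass in gentle contact with the alveus, usually about 1.5 mm below the skull surface, and seal with tissue adhesive before cementing so that monomer cannot seep in. Fully cure and leak-test each cannula beforehand. If bloodless surgeries still cloud, review sterility and ask your vet about perioperative dexamethasone, commonly 2 mg/kg.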